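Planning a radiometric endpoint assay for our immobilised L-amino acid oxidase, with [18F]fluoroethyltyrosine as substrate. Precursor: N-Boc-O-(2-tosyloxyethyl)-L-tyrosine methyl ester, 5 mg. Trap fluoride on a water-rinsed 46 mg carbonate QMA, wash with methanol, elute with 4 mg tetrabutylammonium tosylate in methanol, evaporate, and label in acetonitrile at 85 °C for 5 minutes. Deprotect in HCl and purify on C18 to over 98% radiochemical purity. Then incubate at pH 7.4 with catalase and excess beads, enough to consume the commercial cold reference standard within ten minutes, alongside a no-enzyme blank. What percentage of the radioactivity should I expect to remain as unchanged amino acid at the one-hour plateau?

With excess beads and six times the interval needed to consume the standard, I shouldn't be limited by rate. The tracer is far below Km, but fractional conversion there is at least as fast as with the cold material. Catalase removes peroxide, and radiochemical impurities account for under 2%. That would suggest almost nothing remaining, provided my product is the same substance as the standard. Yet the oxidase accepts only the L enantiomer, and C18 cannot distinguish L from D.

Could I lose the configuration during synthesis? Brief HCl deprotection is unlikely to do it. The precursor is more vulnerable during labelling, because an N-Boc methyl ester has an enolisable alpha hydrogen and lacks the steric shielding of the usual N-trityl tert-butyl ester. Strong, poorly solvated base in acetonitrile at 85 °C could racemise it within minutes.

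Tetrabutylammonium tosylate is essentially neutral, which makes the method look safe, but I'm passing it through a carbonate exchanger. Rinsing with water and methanol leaves the bound carbonate in place. The 46 mg cartridge holds something like 10 microequivalents, and my 4 mg of salt is about 10 micromoles, so tosylate can displace carbonate along with the fluoride. After evaporation I could have micromoles of tetrabutylammonium base beside only 10 micromoles of precursor. Deprotonation of the carbamate may buffer some of that, but I can't count on it protecting the stereocentre.

Any D product would pass purification, match the standard's retention time and survive the beads. The no-enzyme blank wouldn't reveal it, and I could easily mistake the plateau for enzyme failure. Complete racemisation would leave 50%.

I'll therefore expect roughly 40 to 50% to remain as unchanged amino acid. I think substantial racemisation is more likely than not, though its extent is uncertain and less base carryover would lower that figure. Before interpreting the assay, I'll measure the product's D fraction by chiral radio-HPLC.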